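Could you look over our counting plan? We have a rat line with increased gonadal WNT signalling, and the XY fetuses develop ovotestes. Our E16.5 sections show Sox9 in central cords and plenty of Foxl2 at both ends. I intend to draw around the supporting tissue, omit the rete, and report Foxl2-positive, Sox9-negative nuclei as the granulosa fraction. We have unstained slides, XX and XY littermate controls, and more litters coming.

I would first stain the spare slides for Pax8 alongside Foxl2, Sox9 and Nr5a1. In XY Znrf3 mutant mice, supporting-like cells increase greatly, express Foxl2 and seem to extend into the poles, where your outline would include them as granulosa cells. I cannot say that rats do the same, so compare polar Pax8 in your mutants and controls.

The threshold matters most. Check that mesonephric tubules stain, but take your cutoff from negative-control background, because supporting-like cells with abundant Foxl2 have very little Pax8.

Keep separate tallies for each pole, the centre and the mesonephric border. Express Foxl2-positive cells lacking Sox9 and Pax8 as a percentage of gonadal somatic cells, then add the Foxl2/Pax8 cells lacking Sox9 back in and show both figures. The true value need not lie between them.

Please label the result as candidate granulosa cells, since the panel is unvalidated and no known marker separates these populations cleanly. For a firm fraction, run single-cell RNA sequencing on individual gonads from the coming litters and cluster them with stage-matched controls.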